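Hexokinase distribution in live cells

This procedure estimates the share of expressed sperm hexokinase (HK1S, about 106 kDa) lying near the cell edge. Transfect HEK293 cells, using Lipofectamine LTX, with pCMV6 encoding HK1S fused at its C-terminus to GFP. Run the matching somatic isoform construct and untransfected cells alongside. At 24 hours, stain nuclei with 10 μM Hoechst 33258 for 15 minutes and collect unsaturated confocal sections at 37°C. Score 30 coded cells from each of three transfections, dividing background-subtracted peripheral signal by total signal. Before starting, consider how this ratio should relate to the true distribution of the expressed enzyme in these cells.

What my detector actually counts is light from mature GFP, so I need that light to follow the enzyme. A C-terminal tag leaves free the N-terminus, where the sperm and somatic isoforms differ and where their targeting information lies. Live imaging avoids extraction during fixation, and unsaturated pixels should scale with the amount of fusion present. Some newly made GFP will still be dark at 24 hours, but I see little reason for that to differ much between edge and interior.

Could something else supply the signal? Free GFP, released by cleavage, would spread through the cell and pull the ratio towards a uniform distribution. It would have to be a substantial share of the fluorescence to matter, and GFP fusions commonly remain largely intact. It would also reveal itself by entering the nucleus, which a fusion of roughly 133 kDa should mostly avoid. Autofluorescence and Hoechst bleed-through should be small beside CMV-driven GFP, and the stained, untransfected cells let me check both.

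What would I see if HK1S had no preference for the edge? I would still get a positive ratio, because cytosol occupies the peripheral band. As a rough example, a 1 μm rim in a round section 15 μm across covers a quarter of the area, and it holds more than a quarter of the signal if the nucleus is dark. That would undermine a claim of membrane binding, but here I am only asking how much enzyme lies near the edge, and that soluble enzyme really does lie there.

I therefore expect the ratio to be a fair estimate of the peripheral share of expressed HK1S in the sampled sections, within optical resolution. With a consistent band width and section height, real edge enrichment will raise it, while the largely mitochondrial somatic isoform should score lower. I would proceed as written.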